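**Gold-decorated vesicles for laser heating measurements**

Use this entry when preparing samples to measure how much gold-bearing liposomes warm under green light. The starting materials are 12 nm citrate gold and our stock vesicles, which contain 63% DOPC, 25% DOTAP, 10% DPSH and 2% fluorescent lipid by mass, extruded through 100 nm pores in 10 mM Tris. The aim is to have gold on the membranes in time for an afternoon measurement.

1. Read the stock's composition. Citrate gold is repelled by negative DOPC vesicles containing DPSH and anionic dye, despite their thiols, so those must be made positive first. This stock already contains 25% cationic DOTAP, and gold attaches on ordinary mixing.

2. Add 100 µL of vesicles at 3 mg/mL to 220 µL of gold at about 1 mM gold atoms. No acid treatment is needed, since the membrane is already positive.

3. Stir at 350 rpm for 2 h at room temperature to let the particles bind.

4. Run the usual light scattering check against each component. Expect a Z-average about 15–45 nm above the bare vesicles, polydispersity no higher than roughly 0.2 and no peak from free gold. Confirm a plasmon red shift by absorbance, which gives a second sign of attachment.

5. Label the tube "gold-decorated". The word "covalent" would call for a thiol-free control, because DOTAP might hold the gold by charge alone.

6. Take the sample to the heating measurement without further treatment.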